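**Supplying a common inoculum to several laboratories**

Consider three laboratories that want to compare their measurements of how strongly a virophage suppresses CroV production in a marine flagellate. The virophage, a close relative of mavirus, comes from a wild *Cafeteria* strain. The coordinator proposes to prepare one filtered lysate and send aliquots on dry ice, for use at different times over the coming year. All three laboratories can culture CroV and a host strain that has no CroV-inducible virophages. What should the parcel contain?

The parcel should contain cells carrying the integrated virophage. Free particles lose all infectivity when frozen and thawed, so the laboratories could agree perfectly on a false absence of suppression. Distributing the wild strain would also defeat the comparison, as separate inductions release different mixtures.

Filter fresh lysate twice at 0.22 µm and inoculate the host that lacks inducible virophages, adding no CroV. For one week, transfer 1 mL into 20 mL of medium every second day. Choose cultures with 0.1–0.3 virophage copies per host genome, so that few cells should carry several. Seed 0.3 cells per 200 µL well, grow for a week, and cryopreserve clones positive for polymerase B by qPCR.

Recipients infect revived cells with CroV at MOI 0.01–0.1 and filter once at least 90% have died. One amplification in unmodified host is usually needed (virophage MOI at most 0.01, CroV MOI 0.1).

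The coordinator should keep a live source while testing replicate thawed vials against a CroV-infected unmodified control, then ship one clone whose product has the right sequence and multiplies only with CroV.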